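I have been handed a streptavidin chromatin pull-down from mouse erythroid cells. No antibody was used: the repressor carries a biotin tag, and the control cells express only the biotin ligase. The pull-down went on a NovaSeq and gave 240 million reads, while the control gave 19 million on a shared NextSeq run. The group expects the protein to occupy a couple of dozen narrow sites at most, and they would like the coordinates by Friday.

Most people would give MACS2 both complete files and trust its scaling. But scaling is not equivalent to having fewer reads, and with this imbalance I could lose about half the sites. I will draw five random pull-down subsets of 24 million reads (`samtools view -b -s 1.1`, changing seeds) and call each against the control. To test completeness, I will call them again with `-p 0.001 --scale-to large` and see whether the peaks consistently passing pairwise irreproducible discovery rate analysis at 0.01 match. The evidence is thin and comes from ChIP, so I will also call the full file to measure any loss.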